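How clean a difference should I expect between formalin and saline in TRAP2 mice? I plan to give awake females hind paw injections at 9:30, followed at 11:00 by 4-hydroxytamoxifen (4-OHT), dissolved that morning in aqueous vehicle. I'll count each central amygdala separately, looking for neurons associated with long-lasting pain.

Best answer: Degraded 4-OHT is the usual suspect in these experiments, but yours will be fresh.

Look instead at whether your negative control can produce a positive signal, since that eats into any difference. People measuring how bacteria capture particles meet this when their blank particles, which lack the target protein, cling anyway, probably via sugars. Subtracting that blank makes capture look poor.

Your saline mice are handled and jabbed, and the central amygdala responds to both. At ninety minutes, expect labelled controls and probably a disappointing contrast, which you might misread as weak recruitment by formalin.

Set the delay by the gap over saline, and let the Fos peak pass. Saline labelling is still up at two hours but approaches baseline by five, whereas formalin's lasts. Try 50 mg/kg at 14:30. The evidence is limited, so include some 4-OHT-only mice and check that your saline group resembles them.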